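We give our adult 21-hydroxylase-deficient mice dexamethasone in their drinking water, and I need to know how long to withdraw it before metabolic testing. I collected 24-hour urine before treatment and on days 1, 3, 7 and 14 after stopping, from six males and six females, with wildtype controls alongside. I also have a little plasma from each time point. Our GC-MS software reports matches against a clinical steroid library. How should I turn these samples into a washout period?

Your washout estimate depends mainly on following the right peak. Use tetrahydroprogesterone with three added hydroxyl groups, probably at carbons 6, 11 and 16, which is elevated in both male and female mutants. Adult mouse adrenals have no CYP17A1, and the progesterone that builds up is hydroxylated so extensively that a clinical library can miss the product.

Begin with full scans of pretreatment and wildtype urine, keeping the sexes apart. Search the mutant-enriched peaks for a methyloxime-trimethylsilyl derivative of predicted mass 366 + 29 + (4 × 72) = 683, fragmenting to m/z 652 and 562. Tetrahydrocortisol fits those numbers too, so examine retention index and the entire spectrum. Pick quantifier and qualifier ions from that spectrum, and treat identity and amounts as provisional without a standard.

Next, plot daily excretion against each mouse's pretreatment value. Choose the earliest day from which both sexes stay at baseline, provided plasma progesterone agrees, since the marker's behavior around treatment is unvalidated. Consult tetrahydrocorticosterone only for females. Even healthy males lack detectable amounts, so its absence cannot show lingering suppression.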